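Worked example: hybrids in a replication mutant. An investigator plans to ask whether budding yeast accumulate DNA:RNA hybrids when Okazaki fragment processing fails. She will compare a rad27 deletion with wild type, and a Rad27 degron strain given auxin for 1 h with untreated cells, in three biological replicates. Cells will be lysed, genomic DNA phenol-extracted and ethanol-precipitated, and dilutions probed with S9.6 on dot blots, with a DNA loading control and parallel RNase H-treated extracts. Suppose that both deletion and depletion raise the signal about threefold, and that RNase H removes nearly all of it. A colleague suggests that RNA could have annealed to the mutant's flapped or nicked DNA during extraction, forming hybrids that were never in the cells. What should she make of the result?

S9.6 detects hybrids present in the extract, and sensitivity to RNase H confirms that the signal comes from RNA paired with DNA. Neither reveals when the pairing occurred. For a new hybrid to form during extraction, however, an RNA must meet complementary DNA that is single-stranded, or displace a strand from an intact duplex. Ordinary phenol extraction and ethanol precipitation leave genomic DNA double-stranded, and free RNA invades it very poorly without heat or protein assistance.

The mutant's lesions offer little extra opportunity. A nick exposes essentially no unpaired bases. Flaps are mostly short and scattered across the genome, so each would need to meet its own matching transcript, and most transcripts are present at only a few copies per cell or fewer. Some annealing is possible, but tripling the signal would require these brief encounters to produce twice as much hybrid as the entire wild-type genome carries. That is unlikely in a preparation with no denaturing and annealing step.

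She should therefore take the result as good evidence that loss of Rad27 causes hybrids to accumulate in cells, with about a threefold rise in signal per unit DNA. The RNase H control excludes double-stranded RNA as the main source, and the response within an hour of depletion shows that the increase does not depend on long-term adaptation or secondary mutations in the deletion strain.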